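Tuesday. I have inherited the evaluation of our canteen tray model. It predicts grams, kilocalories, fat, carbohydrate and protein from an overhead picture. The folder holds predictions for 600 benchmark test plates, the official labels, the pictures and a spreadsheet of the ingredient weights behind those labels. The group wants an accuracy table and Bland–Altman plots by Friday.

I could join the files and score them now, but each label is a sum of entries that somebody recorded. Suppose one rice entry is 6 kg too high. That adds about 10 g to mean absolute error (MAE), and turns a residual standard deviation of 40 g into sqrt(40² + 6000²/600), roughly 250 g. I would blame the model for a typo.

So the predictions stay closed while I tabulate quartiles, spread and extremes for each target in each split. I also need to check every ingredient against ordinary portions and re-add the totals, since a sensible plate weight guarantees nothing about its components.

For anything odd, I'll open the picture. Evident decimal slips get repaired, with mass and all nutrients recomputed. Heaped plates stay. Unrecoverable records leave the corrected set, and everything goes in a log.

Friday's table will show original labels for comparability and corrected labels for accuracy, plus counts of edits and exclusions. Each gets MAE, MAE as a percentage of its own reference mean, and limits of mean residual ± 1.96 SD. I won't drop a plate just because we missed it badly.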